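The label on a fibrous water filter says 20 micrometres, and the bacteria you want are about one micrometre across. Even so, a third or more can fail to get through, probably because they lodge within the fibres. Your collection is short before you have counted anything.

Now take a bacterial film, stained violet and measured by the dye that ethanol draws out. Treated films can hold back more than controls, erasing a real increase. In both cases, preparation withholds some of the target, and the instrument faithfully reports the rest.

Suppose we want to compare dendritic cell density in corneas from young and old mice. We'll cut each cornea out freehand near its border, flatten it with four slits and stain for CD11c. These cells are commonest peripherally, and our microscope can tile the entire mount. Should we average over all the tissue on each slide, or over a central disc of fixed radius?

Using everything sounds attractive, but a preparation step has decided what everything includes. When that step takes a variable bite from an uneven population, the average moves with the bite. Our scissors are the filter, and the tissue left on the eye is the dye left in the film. Since this rim is rich in cells, tighter cutting should lower density. If one age is cut more tightly, we could invent an ageing effect. We can't simply extract again, as we could with dye.

Choose the fixed region. The established example is the rat retina, where the rim is poor in ganglion cells and losing it raises density. There you align on the optic disc and compare only territory present in every mount. Here, align on the corneal centre, use the largest radius preserved in all specimens, and exclude the slits from the area. Check whether mount sizes differ by age, report both densities, and confine your conclusion to that central disc.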